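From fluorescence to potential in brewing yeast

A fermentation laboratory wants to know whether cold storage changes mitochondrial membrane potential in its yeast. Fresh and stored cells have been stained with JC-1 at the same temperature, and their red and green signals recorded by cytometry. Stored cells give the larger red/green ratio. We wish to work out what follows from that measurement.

JC-1 fluoresces green as monomers and red as aggregates, which form as potential concentrates it in mitochondria. Uptake, efflux and aggregation conditions also matter. Hence background-corrected R = red/green indicates direction only if R actually falls when potential falls. Test that premise by depolarizing identically stained yeast with CCCP and computing F = R(CCCP)/R(vehicle). Limited evidence shows F can exceed 1 in *Prototheca wickerhamii*, although yeast need not follow suit. F clearly below 1 supports hyperpolarization, pending another validated probe. Otherwise, only a possible perturbation of unknown direction follows.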